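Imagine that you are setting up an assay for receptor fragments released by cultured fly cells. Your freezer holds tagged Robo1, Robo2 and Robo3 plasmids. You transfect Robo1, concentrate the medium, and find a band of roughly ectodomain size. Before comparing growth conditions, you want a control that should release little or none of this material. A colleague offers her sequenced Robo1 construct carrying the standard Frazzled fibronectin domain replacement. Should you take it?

Yes, take it. You would have reason to hesitate if you were copying the replacement into Robo3, where it leaves cleavage intact in cultured cells and removes detectable binding to RPTP69d. That job would call for locating the cut and checking partner binding in each new mutant. Your band, however, comes from Robo1, and this replacement is known to make Robo1 uncleavable. Express her construct alongside wild type at comparable levels, blot the lysates and medium, and get on with comparing your growth conditions.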